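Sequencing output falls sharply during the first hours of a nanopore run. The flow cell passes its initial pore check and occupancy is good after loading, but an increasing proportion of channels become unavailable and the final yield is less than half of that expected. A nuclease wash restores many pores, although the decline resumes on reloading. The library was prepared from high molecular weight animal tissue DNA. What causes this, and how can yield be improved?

The likeliest cause is pore blocking by the DNA itself. Very long molecules can tangle or fold and jam the pore, and some animal genomes, notably birds and molluscs, are especially prone to this. Recovery after nuclease treatment shows that the pores are largely intact, and reloading simply reintroduces the blocking material.

I would make these changes, in order:

1. Shear the DNA to about 15 to 25 kb with a Megaruptor or g-TUBE, then remove fragments below 5 to 10 kb. This usually gives the largest gain, at the cost of the longest reads.
2. Repurify if contaminants are being carried with the DNA. Look for an A260/280 near 1.8, an A260/230 of 2.0 to 2.2, and reasonable agreement between Qubit and NanoDrop. Proteinase K and RNase treatment followed by a gravity anion exchange column works well, while CTAB extraction suits mucus-rich tissue.
3. Make enough library for three or four loads, and wash whenever the sequencing pores fall to roughly a third to a half of their starting number, even if that is well before 24 hours. Use the protocol's recommended molar load, since extra library will not overcome blocking.

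To distinguish the causes, run sheared DNA with and without repurification for a few hours each, washing between them, and compare the rate of pore loss with the original run. Improvement with shearing alone implicates length, while further improvement after cleanup implicates contaminants. If both still block, try an amplified aliquot. Good performance then points to base modifications, damage or tightly bound contaminants in the native DNA.

For stubborn samples, amplified libraries can supply depth alongside a smaller native dataset, although amplification shortens reads, adds bias and erases methylation. PacBio HiFi is the other good fallback. If you need very long reads for assembly, keep some DNA unsheared for a separate run with frequent washes, and get most of your coverage from the sheared library.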